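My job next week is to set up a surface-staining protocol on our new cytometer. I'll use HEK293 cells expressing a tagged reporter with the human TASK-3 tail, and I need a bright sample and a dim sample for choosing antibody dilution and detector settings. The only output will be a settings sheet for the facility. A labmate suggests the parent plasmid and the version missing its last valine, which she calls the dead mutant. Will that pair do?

The nickname makes me pause. This mutant causes trouble when someone takes its low surface signal to mean that it cannot bind 14-3-3. Its phosphopeptide still binds most isoforms at low micromolar concentrations, and the tail is poorly phosphorylated as well. A claim about binding would call for peptide titrations and a separate look at phosphorylation.

But all I'm producing is a settings sheet. I need cells with little reporter on the outside, and the deletion removes most surface expression. Whichever defect is responsible, the sample will be dim, so those extra experiments couldn't change my choice.

I'll transfect the two plasmids in parallel and keep some untransfected cells for background. I'll stain intact cells on ice across an antibody dilution series, gate on live single cells, and set the detector so that the parent stays on scale. Then I'll choose the dilution that best separates the two populations.

The suggested pair will do, and I'll list the deletion on the sheet as the low-surface control.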